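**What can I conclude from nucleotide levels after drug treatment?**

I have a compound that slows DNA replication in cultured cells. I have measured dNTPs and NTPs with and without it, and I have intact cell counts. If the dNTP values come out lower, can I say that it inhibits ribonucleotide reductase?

**Best answer:** That quick reading could blame an enzyme that is still working. Cell death lowers absolute dNTPs, and increased NTPs lower dNTP/NTP ratios.

See whether summed NTPs per intact cell change. If they do, compare dNTPs per intact cell. If they do not, compare dNTP/summed NTP ratios between treatments.

A spared reductase should leave unused dNTPs accumulating, although which ones varies. Several pronounced decreases after correction suggest restricted supply. Experience differs between labs, so check all four yourself at the mildest dose that slows replication.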